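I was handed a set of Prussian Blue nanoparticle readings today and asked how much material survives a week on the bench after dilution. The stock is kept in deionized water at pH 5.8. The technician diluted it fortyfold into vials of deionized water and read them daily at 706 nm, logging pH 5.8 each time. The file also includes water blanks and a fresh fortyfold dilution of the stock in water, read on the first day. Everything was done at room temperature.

My first decision is what counts as 100%. The fresh water dilution is the natural choice, provided intact particles absorb the same way there as in the vials.

That would fail if the vials held neutral or basic buffer. Going from water to pH 7.4 reversibly shifts the band and takes roughly a fifth off its height in seconds, and I would then need a reference read in that buffer just after mixing. But these particles went from water into water, and the logged pH matches the stock's throughout. There was no pH change to cause a step, so the reference I have is right.

I will subtract the water blank from every reading and calculate percent remaining = 100 × A(vial, day t) / A(fresh dilution), all at 706 nm. Then I will plot each vial against time and report the mean and spread at one week. I need no extra correction or repeat run. I will describe the result as an absorbance-based estimate of material retained since dilution.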